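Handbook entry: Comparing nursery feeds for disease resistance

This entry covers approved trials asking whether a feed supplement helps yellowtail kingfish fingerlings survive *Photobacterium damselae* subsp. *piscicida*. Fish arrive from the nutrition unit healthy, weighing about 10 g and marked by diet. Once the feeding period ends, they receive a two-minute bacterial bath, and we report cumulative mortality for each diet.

Simply dipping these fish could make a useful feed look worthless, because few intact controls die even at 10⁷ CFU/mL.

1. With wounding approved, anesthetize each fish and make a 1–2 mm tail cut just before immersion. An entry site makes mortality follow dose.
2. Use a concentration that killed 60–80% of cut controls in your own pilot, because supporting evidence is limited.
3. Mix diet groups equally within tanks to balance tank effects. Spread to uninjured tankmates is rare, but check cut fish with sterile-bath controls.
4. Report that skin-level benefits may be missed, since cutting bypasses them.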